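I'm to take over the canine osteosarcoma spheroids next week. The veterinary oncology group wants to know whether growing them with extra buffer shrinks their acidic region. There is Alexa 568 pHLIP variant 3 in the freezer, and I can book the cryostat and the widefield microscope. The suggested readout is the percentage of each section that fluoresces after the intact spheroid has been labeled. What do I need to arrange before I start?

My main concern is what goes into that percentage. Spheroids can pick up pHLIP at the rim nonspecifically. Large HCT116 spheroids with little necrosis show a moderate outer band, a trough at 50-100 µm, and a much brighter core, and the band also appears with a peptide that can't insert. I don't know that dog cells will do this, but if they do, I'd be scoring the rim as acidic and could obscure a real change in the core.

So my first job is to order that non-inserting peptide, Alexa 594 K-pHLIP. I need it in both media.

I'll pilot the culture at 750 cells per well in ultra-low attachment 96-well plates, with DMEM, 10% fetal bovine serum, and a 5-minute spin at 600 rpm. I'll look at days 4-7 for spheroids that are big but still mostly alive.

For labeling, my first try will be 2 µM for 24 hours, with pHLIP and K-pHLIP going onto separate intact spheroids. Both get a fixable dead-cell stain too. Then I'll wash twice in PBS, fix in 4% paraformaldehyde, embed in OCT, and cut 5 µm equatorial sections. Gain and exposure stay locked, and I'll trace intensity from the edge inward.

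I should decide now how to read the pilot in ordinary medium. A viable center carrying only pHLIP lets me go on. Signal that coincides with dead cells sends me to younger spheroids. A center carrying both peptides calls for an independent pH measurement. A weak center means trying other sizes and incubation times, because I don't want to mistake poor labeling for an absence of acid.

Once the pilot passes, I'll compare the two media using the area labeled by pHLIP but not by K-pHLIP, divided by the total section area.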